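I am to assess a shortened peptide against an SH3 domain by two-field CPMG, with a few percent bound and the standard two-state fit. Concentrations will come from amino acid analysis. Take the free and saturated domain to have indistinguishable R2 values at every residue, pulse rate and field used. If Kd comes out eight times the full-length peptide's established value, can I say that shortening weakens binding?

I would be reading a population from a model that ties two relaxation rates together, and a mistaken tie forces other parameters to compensate. Evolutionary models do this when artificial, discrete generations inflate the inferred rate at which a strongly favoured variant appears in continuous culture.

The corresponding danger is exchange between bound conformations, which raises bound R2, depresses the fitted population and can inflate Kd tenfold without spoiling the shifts. But it needs the two states to relax differently. Here they relax alike under every condition I will use, so there is no excess for the population to absorb.

I will run the equal-R2 fit as planned. If the eightfold difference clearly exceeds its uncertainty, I will report that the shorter peptide binds more weakly.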